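Does a treatment keep its strength just because you keep supplying it? Leave zebrafish larvae in the kinase inhibitor flavopiridol, replacing it daily, and phosphorylation of the target falls, then can recover within days, possibly because they make more kinase.

Or take a drug that neutralises acidic compartments in infected cells. Added during rapid viral replication, it can cut yield sharply, yet present throughout, it can leave final yield normal, possibly through compensation. Both times, brief exposure overpredicts what long exposure does.

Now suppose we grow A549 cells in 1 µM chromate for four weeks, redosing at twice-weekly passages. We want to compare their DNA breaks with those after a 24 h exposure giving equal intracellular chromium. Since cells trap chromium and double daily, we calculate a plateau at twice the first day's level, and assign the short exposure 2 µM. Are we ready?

Notice that we have let day one speak for a month. Under continued treatment, early effects often fade, even when the treatment is renewed. Our redosing corresponds to the larvae's daily drug change, and our two arms to the two schedules in infected cells.

That resemblance gives us only a suspicion, and no mechanism. But limited evidence in A549 cells shows that chromium can settle at about a third of its 24 h value, despite fresh doses and reduced growth. Nobody knows why. Our short exposure could deliver six times too much, and we would credit the resulting differences to duration.

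So don't extrapolate upward. Pilot the chronic arm for two weeks, measuring chromium weekly to confirm a plateau. Then test 24 h doses from 0.1 to 1 µM at the same harvest density, and interpolate the match, expecting something near 0.35 µM.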